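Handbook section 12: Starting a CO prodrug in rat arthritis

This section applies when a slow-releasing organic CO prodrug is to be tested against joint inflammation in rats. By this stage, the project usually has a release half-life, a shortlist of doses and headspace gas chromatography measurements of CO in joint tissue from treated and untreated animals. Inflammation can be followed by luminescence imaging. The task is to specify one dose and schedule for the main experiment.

Base the choice on how the arthritis responds. Tissue contains endogenous CO, and its variation can conceal the brief addition from an effective dose. Demanding a rise in joint CO therefore risks needless escalation.

1. Check tolerability and carboxyhemoglobin in healthy rats. This removes unsafe doses, although carboxyhemoglobin says little about benefit. Do not assume that mouse doses transfer.
2. Pilot the remaining doses in arthritic rats for two to four weeks, beginning with about six per group. Match each dose with its CO-depleted product. This comparison matters most, since it separates the action of CO from that of the spent carrier.
3. Include concurrent schedules with the same weekly total, such as one injection versus three. Otherwise, frequency is confounded with amount.
4. Write down the selection rule before dosing, so that noise cannot shape it. Advance the lowest tolerated dose that slows inflammation by a stated worthwhile amount and has a 95% confidence interval for d, defined next, wholly under zero.
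5. Image at least weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment. Use generalized estimating equations clustered by rat, because readings from one animal are correlated. The coefficient d is the change in daily slope relative to the depleted control. Check that the log trajectories are roughly straight.
6. Confirm with joint histology and a downstream marker relevant to the disease, since imaging is indirect. An unvalidated marker provides support only.
7. Report joint CO descriptively. Before interpreting an unchanged level, calculate rats per group as 16×(SD/difference)². A difference of half an SD requires about 64, so a small null experiment cannot establish failed delivery.

The evidence behind this advice is narrow and comes from mice. Measure background and scatter in your own tissue, and remember that faster donors, inhalation or other sampling times may behave differently. Joint CO may guide dosing once you have shown that it tracks response.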